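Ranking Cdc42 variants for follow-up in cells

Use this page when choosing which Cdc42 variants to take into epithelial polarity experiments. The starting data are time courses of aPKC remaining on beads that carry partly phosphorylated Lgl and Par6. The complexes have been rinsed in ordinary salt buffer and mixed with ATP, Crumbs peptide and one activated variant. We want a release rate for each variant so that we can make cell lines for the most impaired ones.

Release rates depend on what occupies the kinase's nucleotide pocket at time zero. Rinsing can remove the ADP left by catalysis, so ATP enters unaided and even defective variants look competent. Collect the ranking data as follows.

1. Move the beads into 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl₂, since magnesium supports nucleotide binding.
2. Preload with 10 µM ADP, reserving an unloaded portion for comparison. This step matters most because it restores the barrier that regulators overcome. Load until longer incubation no longer reduces ATP-only release.
3. Add 100 µM ATP and regulators without rinsing, which could strip ADP again. Hold the ADP:ATP ratio constant because they compete.
4. Include buffer, ATP-only and regulator-only controls to reveal background release.
5. Sample over 15 minutes at 16 °C, normalizing kinase to Lgl and time zero to correct for bead recovery.
6. Fit F(t) = P + (1 − P)exp(−kt), and compare both the rate k and the resistant fraction P.

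This ranks disassembly. Attributing differences to exchange requires measuring ADP dissociation.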